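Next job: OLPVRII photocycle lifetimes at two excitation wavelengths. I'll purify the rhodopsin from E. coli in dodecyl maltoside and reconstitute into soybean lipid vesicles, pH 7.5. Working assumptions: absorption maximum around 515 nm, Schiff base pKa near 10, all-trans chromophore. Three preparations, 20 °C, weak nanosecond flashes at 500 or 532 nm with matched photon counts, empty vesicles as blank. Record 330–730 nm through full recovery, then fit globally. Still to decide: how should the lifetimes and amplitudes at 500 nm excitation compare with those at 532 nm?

The lifetimes should agree within error at 500 and 532 nm, as should the relative amplitudes and the shapes of the decay-associated spectra. Absolute amplitudes should be similar, differing by one overall scale factor.

Both wavelengths excite the same absorption band of the same all-trans chromophore. Excess vibrational energy is lost within picoseconds, so the later thermal steps proceed at the same rates. With weak flashes and matched photon counts, signal size follows the fraction of light absorbed. The two wavelengths sit 15 and 17 nm either side of the maximum, so that fraction should be nearly equal.

Could a deprotonated resting population complicate this? At pH 7.5, 2.5 units below the pKa, only about 0.3% of the Schiff base is deprotonated. That form also absorbs in the near UV to violet, so neither flash would excite it appreciably, and pH 7.5 is fine.

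I'll fit each wavelength separately, compare the differences with the scatter among the three preparations, and expect to finish with one shared set of lifetimes.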